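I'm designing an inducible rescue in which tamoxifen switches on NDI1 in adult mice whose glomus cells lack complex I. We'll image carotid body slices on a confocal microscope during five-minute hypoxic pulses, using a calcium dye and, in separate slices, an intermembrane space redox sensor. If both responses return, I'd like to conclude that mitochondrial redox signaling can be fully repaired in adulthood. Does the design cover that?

A targeted sensor's trace comes from oxidation of the probe in the compartment where it sits, so your images will describe only the intermembrane side. With NDI1 present from embryonic life, that side looks normal, yet the hypoxic fall in matrix reactive oxygen species becomes a rise, even in cells that retain complex I. Adult induction could turn out either way, so I would add the following.

Put matrix-targeted roGFP into wild-type and knockout slices, each with and without induced NDI1, giving all the mice tamoxifen. Avoid GFP as your induction marker. Collect the 400/484 nm excitation ratio, for which your 405 and 488 nm lasers will serve, before, during and after each pulse. A higher ratio means oxidation. End with 0.1 mM hydrogen peroxide to verify the sensor.

Judge the direction against wild type without NDI1, and pair any departure with intermembrane recordings from that genotype. If a responsive sensor shows the normal fall, continue with your planned readouts. If calcium responses recover but the matrix differs, replace "fully repaired" with "functionally rescued, with altered matrix redox signaling."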